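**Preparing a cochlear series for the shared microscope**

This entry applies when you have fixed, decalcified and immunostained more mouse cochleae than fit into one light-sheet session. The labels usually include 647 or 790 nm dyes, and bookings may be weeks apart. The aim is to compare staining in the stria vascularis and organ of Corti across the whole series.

1. **Settle imaging dates before clearing.** Beyond one to two weeks in dibenzyl ether (DBE), nonspecific strial fluorescence builds at 647 and above all 790 nm, and can overtake genuine staining. Neither dye survival nor improving transparency shows that storage is safe. Randomised order and subtraction of nearby background will not remove this localised signal.

2. **Choose ethyl cinnamate (ECi) if cleared samples must wait.** It gives several stable weeks. Test your strial target first, because more pigment remains.

3. **Keep tubes off rockers and shakers.** Motion can rupture the organ of Corti. An occasional inversion is enough during dehydration.

4. **For DBE, process only the next session's batch.** Start about three days ahead to keep solvent exposure short. Stagger the staining, or hold the rest dark at 4 °C in PBS with azide, a reasonable but unvalidated option.

5. **Trim and embed.** Remove surplus bone and vessels to free the light path. Set in 1% low-melt agarose with the modiolus perpendicular to that path.

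6. **Dehydrate, since water prevents clearing.** Allow one hour each in 20, 40, 60, 80 and 100% ethanol, then a night in fresh 100%. Methanol also works for DBE.

7. **For ECi, transfer directly.** Leave at least overnight, and store at room temperature in darkness to protect the dyes.

8. **For DBE, remove lipids first.** Use 2:1 dichloromethane to alcohol for three hours, two 15-minute changes of pure dichloromethane, and then DBE for about a day. **Image within a week.** If imaging in ECi, equilibrate for at least an hour. Prolonged storage after that transfer is untested.

9. **Run no-primary controls alongside.** Graph each region against days stored, channel by channel. Climbing strial intensity defines your cutoff. The timings above are qualitative, from one pigmented strain in one laboratory, so check them for albinos, other organs or longer ECi storage. Simple hair cell counts are less vulnerable if you can mask the stria.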